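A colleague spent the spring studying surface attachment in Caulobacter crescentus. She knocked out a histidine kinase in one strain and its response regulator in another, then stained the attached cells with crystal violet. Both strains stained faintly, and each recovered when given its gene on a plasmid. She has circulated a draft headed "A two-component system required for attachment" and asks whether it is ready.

The heading needs a strain lacking both genes. In each present mutant, the surviving protein might disrupt attachment once separated from its partner. The plasmid ends that separation, so recovery cannot settle the matter. This possibility is thinly documented but directly testable.

She should make a clean double deletion and stain it alongside the parent and singles. Weak attachment, rescued by both genes, would justify her heading. Confidence limits excluding a meaningful loss would show that the system is unnecessary in this assay. Meanwhile, she can claim that either deletion impairs attachment.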